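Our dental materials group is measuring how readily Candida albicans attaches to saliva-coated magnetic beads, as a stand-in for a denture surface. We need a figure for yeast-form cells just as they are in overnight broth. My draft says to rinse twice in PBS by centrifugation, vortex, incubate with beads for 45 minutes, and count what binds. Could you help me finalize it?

Your draft would measure cells made stickier by their preparation. C. albicans carries force-activated Als adhesins, and deleting the vortex step may not be enough. In baker's yeast displaying Als5p, merely pelleting and gently resuspending can raise binding by more than half.

1. Drop the PBS rinses altogether. Grow the cells in a buffered medium that keeps them in yeast form, and use it for the assay too.
2. Read density on a sample you then discard, and dilute gently with matching medium if needed.
3. Slowly transfer 1 mL to each tube, with a tenth as many beads as cells.
4. Shake at 170 rpm for a fixed ten minutes or less. Longer shaking itself activates cells.
5. Capture the beads, rinse gently once, and count as usual.

Vortexing is known to activate Candida, but the pelleting effect is an extrapolation. Check it by comparing untouched cells with cells spun and returned to their own medium, in triplicate from at least two cultures. Report the untouched value.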